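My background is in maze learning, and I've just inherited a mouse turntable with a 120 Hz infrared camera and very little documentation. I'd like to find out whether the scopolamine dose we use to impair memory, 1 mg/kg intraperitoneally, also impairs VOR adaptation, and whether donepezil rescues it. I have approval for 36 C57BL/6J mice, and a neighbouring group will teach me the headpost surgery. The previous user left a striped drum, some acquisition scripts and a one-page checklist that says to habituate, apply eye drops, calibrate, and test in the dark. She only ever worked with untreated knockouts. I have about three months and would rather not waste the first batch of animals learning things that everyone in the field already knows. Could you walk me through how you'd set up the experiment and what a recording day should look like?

Pilot the eye tracking first. The checklist's drops are probably pilocarpine, which keeps the pupil trackable in darkness. Scopolamine blocks it, so add brimonidine 0.2%/timolol 0.5% (Combigan) to weaken the dilator, in every group and session. This may not suffice at 1 mg/kg, and donepezil may change pupil size again. Brimonidine can sedate, so check control gains against pilocarpine alone.

Use six mice for piloting and ten each for vehicle, scopolamine, and scopolamine plus donepezil (start at 1 mg/kg). Allow a month for surgery, a week's recovery, three habituation sessions and the pilot.

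On each recording day:

1. Give donepezil or vehicle, then scopolamine or saline 15 minutes later, blinded.
2. As a starting regimen, apply 1 to 2 μL of brimonidine/timolol at the second injection, then 2% pilocarpine five minutes later, blotting each.
3. After another 15 minutes, head-fix and calibrate. Log pupil diameter, since it affects calibration.
4. Measure dark VOR and the optokinetic response at 0.5 Hz, ±5°. Poor drum following could masquerade as poor learning.
5. Train for three ten-minute blocks with the lit drum moving with the table, retesting in darkness after each. Controls should lower their gain by roughly a quarter or more.

Compare gain changes, adjusting for baseline, which scopolamine itself can lower. Use one training session per mouse because learning carries over.

If pilot pupils stay too large, try 0.3 mg/kg scopolamine or, to keep your dose, track a corneal marker. Avoid physostigmine drops, which act like donepezil and could mimic rescue. Check that your approval covers these changes, and that the dark is truly light-tight.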